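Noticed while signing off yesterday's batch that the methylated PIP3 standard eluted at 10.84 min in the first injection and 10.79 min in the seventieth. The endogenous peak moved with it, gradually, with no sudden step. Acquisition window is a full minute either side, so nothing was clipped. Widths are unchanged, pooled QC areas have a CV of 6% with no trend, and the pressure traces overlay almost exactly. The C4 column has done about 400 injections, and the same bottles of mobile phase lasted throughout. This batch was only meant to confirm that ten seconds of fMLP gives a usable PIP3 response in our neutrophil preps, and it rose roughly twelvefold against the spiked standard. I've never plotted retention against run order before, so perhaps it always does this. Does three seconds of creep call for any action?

No, sign it off. A smooth shift of 0.05 minutes over seventy injections is about 0.5%, which is ordinary for LC and usually reflects slight changes in temperature, mobile phase or column conditioning. The standard and endogenous peak moved together, your QCs are steady, and the twelvefold response answers the question you set.

Keep the plot as a baseline, and look again if the drift becomes several times larger or comes with broader peaks, rising pressure or falling QC areas. You can go ahead with the ten-second fMLP experiments on the same column.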